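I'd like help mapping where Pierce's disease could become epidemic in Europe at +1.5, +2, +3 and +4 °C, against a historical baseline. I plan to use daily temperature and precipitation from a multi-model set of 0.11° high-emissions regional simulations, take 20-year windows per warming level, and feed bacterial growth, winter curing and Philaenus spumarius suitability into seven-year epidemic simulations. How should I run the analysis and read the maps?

Model choice could shape your maps, because a bias of 1–2 °C can move a site across a growth or curing threshold. Aligning models by warming level removes much of their difference in climate sensitivity, and bias adjustment reduces local offsets. The remaining disagreement should shift the margins and rainfall-dependent vector suitability, but it is unlikely to overturn the broad temperature-driven pattern.

Centre each 20-year window on when the driving global model reaches that warming above preindustrial, and state how warm your historical baseline already is. Adjust daily temperatures and precipitation against gridded observations. Calculate growth, curing and vector suitability separately for each simulation, since averaging the weather first would erase relevant extremes. Run seven-year epidemics from successive start years within each window, then combine the results, weighting so that no global model dominates. Compare levels using the same models, since some may never reach +4 °C.

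Map median risk, change from baseline and model agreement, overlaid on vineyards. Expect risk concentrated in mild Mediterranean areas, expanding northward and uphill with warming, while declining vector suitability may offset it in the hottest, driest south. Read positive epidemic growth as potential establishment after introduction, treating areas of agreement as robust and boundary cells as uncertain.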